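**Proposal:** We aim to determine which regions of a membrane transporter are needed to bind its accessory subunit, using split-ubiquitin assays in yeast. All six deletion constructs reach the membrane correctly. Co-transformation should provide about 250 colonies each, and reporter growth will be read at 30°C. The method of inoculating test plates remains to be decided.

**Review:** Mislocalisation would be most readers' first doubt, but your constructs are correctly targeted. The open step matters more, because it could collapse many individuals into one reading, letting an unresponsive majority mask the others. Pathologists face this when staining an enzyme's mature and immature forms together disguises a shortage of the mature one.

In the related GAL4 assay, as few as 5–20% of colonies may report a real interaction. I can only suspect this of split-ubiquitin, but if it holds, pools or small samples would make dispensable regions look essential.

To find out, patch 100 colonies of the intact pair one by one, with matching negative controls and viability plates. The responding fraction should tell you how large the deletion tests must be. If it is low, score 50–100 individual colonies per construct, and judge binding by an excess over controls that repeats across transformations, however many patches stay blank.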